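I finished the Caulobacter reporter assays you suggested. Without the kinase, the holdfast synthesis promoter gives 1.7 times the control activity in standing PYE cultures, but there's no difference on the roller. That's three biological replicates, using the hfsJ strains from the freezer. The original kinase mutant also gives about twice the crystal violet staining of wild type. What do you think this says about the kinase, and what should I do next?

The kinase looks like a conditional, possibly indirect, brake on adhesion, but these results don't yet show that the promoter change explains the extra staining. Assuming your hfsJ strains are deletions, the reporter was measured in cells without holdfast, whereas the staining came from cells that make it. Blocking polysaccharide synthesis can change how a regulator affects that pathway's promoters, so the 1.7-fold rise may or may not hold with hfsJ intact. The background also matters in standing cultures, where holdfast lets cells form rosettes and collect at the oxygen-rich surface.

Next, put the reporter into wild type, the original kinase mutant and a complemented mutant, all with intact hfsJ, and base your conclusions on these. Run them beside the hfsJ pair, standing and rolling, at matched density. Assay attached and free cells separately, normalizing to protein because clumps distort OD. Include a constitutive reporter, since oxygen limitation is my first guess for the standing effect and could alter expression generally. If only the hfsJ pair shows the rise, rebuild it to exclude a second mutation, and report the effect as background dependent if it persists.

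From the same cultures, score holdfasts with fluorescent wheat germ agglutinin and repeat the crystal violet assay. If promoter activity and holdfast frequency both rise, and complementation reverses them, you have a good case for transcriptional control. More holdfasts without more promoter activity would point toward the inhibitor HfiA or cyclic di-GMP, so try an hfiA reporter. If holdfast frequency and brightness are unchanged, look at pili and motility.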